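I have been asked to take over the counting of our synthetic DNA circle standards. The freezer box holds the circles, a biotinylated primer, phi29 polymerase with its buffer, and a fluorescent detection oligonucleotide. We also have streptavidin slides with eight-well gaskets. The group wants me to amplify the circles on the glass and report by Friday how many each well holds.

My answer depends on one circle making one spot, and the supplied buffer alone won't give me that. The products would sprawl across the coating, some too dim to find and others lumpy enough to register as several objects.

So the box is missing PEG 4000, which I need at 15% while the polymerase works. Per reaction, I'll combine 15 µl of 50% PEG, 5 µl of 10× buffer, 1.25 µl of 10 mM dNTPs, 1 µl of phi29 at 10 U/µl and 27.75 µl of water. That gets two hours at 37 °C, sealed and humid. I can wash before staining, since the compact shape lasts. I won't order compaction oligonucleotides, which work much less well.

I'll average at least three fields and multiply by well area over field area. The result should be close to input minus unbound circles by digital PCR.

The optimum rests on one slide type, so I'll first try 0, 10, 15 and 20% on ours, judging number, brightness and roundness.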